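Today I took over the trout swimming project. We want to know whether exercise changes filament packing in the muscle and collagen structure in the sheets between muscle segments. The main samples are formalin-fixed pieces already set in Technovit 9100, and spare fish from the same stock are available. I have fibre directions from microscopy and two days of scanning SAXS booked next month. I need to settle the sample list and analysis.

My main decision is which peaks to expect. In this resin, collagen's D-period peaks can disappear altogether, while both myofibril peaks remain at roughly 1.4 times native q. Toughness is no guide. Neither is ethanol treatment alone, which removes muscle peaks and leaves some collagen orders. Reasoning from either would send me after the wrong signal.

1. I will measure unprocessed trout, since even untreated muscle sometimes lacks peaks. I will also take a piece through formalin, ethanol and xylene and stop before the resin, to locate any loss.

2. I will divide the reference (1,0) and (1,1) positions by 0.7. If they lie near 0.17 and 0.30 nm⁻¹, my starts become roughly 0.25 and 0.43 nm⁻¹. Leaving the windows at native values could make surviving order look destroyed.

3. After adjusting those starts on summed equatorial sectors, I will fit two Gaussians and a background in every pixel. Positions and widths need plenty of freedom because the peaks broaden. Spacings follow from d = 2π/q.

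4. I will sum meridional profiles from the connective sheets and search at q = 2πn/D, for D of about 64–67 nm. Without visible orders, I will neither fit collagen nor use it to segment the maps. Their absence would not show that the sheets lack collagen or are diseased.

5. Wherever orders remain, I will fit the fifth and sixth, since the third can overlap muscle scattering. A raised sixth-to-fifth intensity ratio would suggest dehydration.

6. I will confirm that the muscle scattering runs perpendicular to the fibres and that its positions stand in a ratio near √3. Every embedded spacing will be labelled as changed by preparation.

For the collagen question, I will prepare additional pieces in formalin only. My starting numbers have slender support, from bovine tissue, so I need a pilot scan at our own thickness. Very thin slices may give too little signal.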